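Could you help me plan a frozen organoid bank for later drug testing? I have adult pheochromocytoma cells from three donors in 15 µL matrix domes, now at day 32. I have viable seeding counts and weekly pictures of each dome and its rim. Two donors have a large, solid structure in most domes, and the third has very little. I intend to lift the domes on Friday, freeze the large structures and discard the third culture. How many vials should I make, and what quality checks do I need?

Scan every well from wall to wall before you lift, feed or discard anything, because the material you want to bank may lie beyond your pictures. In these cultures, organoids can arise outside the matrix from about day 14. Cells inside form a web that pulls into a dense cluster at around four weeks, and your large structures may be those clusters. Your plan could freeze them and throw the organoids away.

1. Take 4× tiles covering the whole floor and the dome's depth, adding 10× or 20× views of anything you find. Mark the original dome edges from your first pictures, and rescan weekly. This pattern rests on little evidence, so trust your scans on location.
2. Check whether outside organoids are attached or floating. As a precaution, change medium gently by hand from an empty spot, and examine it before disposal.
3. Count outside organoids, inside organoid-like structures and dense clusters separately, with the same size threshold for every donor. Exclude aggregates seen at plating, noting that you lack a baseline for the outer floor. Report organoids per viable cell plated, with day and location, and without the clusters.
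4. Keep the third culture. It may already have organoids outside, and first passage can take five to nine weeks.
5. When a donor is ready, retain the medium and rinse organoids off the floor, and only then dissolve the dome. Label dense clusters separately, since their role is unknown.
6. Scan the emptied wells and compare what you recovered with your last count. Base the number of vials on those recovered organoids.
7. Compare an aliquot with the original tumour for synaptophysin, chromogranin A, SOX10 and nestin. Expect weaker chromaffin markers and declining metanephrine secretion. The clusters express similar markers, so staining will not rescue a mixed harvest.
8. Thaw a trial vial and confirm regrowth before committing the rest, because recovery after freezing has not been established.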